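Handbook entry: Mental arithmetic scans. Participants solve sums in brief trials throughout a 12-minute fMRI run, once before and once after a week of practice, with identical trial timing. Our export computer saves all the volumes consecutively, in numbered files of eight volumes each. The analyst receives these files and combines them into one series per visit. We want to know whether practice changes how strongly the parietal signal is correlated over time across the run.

1. Join the files in acquisition order and confirm the volume count. This restores the original recording, with every sample beside its true neighbours.

2. Treat the result as an intact run. Hurst exponents tend to rise when brief, stimulus-locked pieces are joined and the intervening time is discarded. Such series need a similarly segmented reference. Our files omit nothing, so that reference is unnecessary.

3. Preprocess the reassembled run as a whole, because filtering or demeaning individual files would create artificial boundaries.

4. Run standard detrended fluctuation analysis for each region. Cumulatively sum the demeaned signal, divide it into windows of length s, and subtract a quadratic fit from each to remove slow trends. The root-mean-square remainder is F(s).

5. Estimate H from the slope of log F against log s. Use one straight range for both visits, since changing the range can change the slope.

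6. Compare each person's regional values before and after practice. Both come from complete runs with matching timing, so a direct comparison is valid.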